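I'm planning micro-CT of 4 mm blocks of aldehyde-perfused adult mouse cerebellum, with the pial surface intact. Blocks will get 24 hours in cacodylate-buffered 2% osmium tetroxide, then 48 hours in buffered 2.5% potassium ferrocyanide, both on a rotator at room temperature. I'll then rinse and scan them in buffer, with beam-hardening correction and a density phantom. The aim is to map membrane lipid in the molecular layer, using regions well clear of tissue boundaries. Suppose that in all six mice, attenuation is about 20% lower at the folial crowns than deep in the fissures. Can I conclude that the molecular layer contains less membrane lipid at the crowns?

Attenuation here mostly reports retained osmium, so I need osmium per unit lipid to be the same at crowns and in fissures. The difficulty is that crowns face the bath, while the molecular layer deep in a fissure is sheltered by the neighbouring folium. Anything acting from the outside inward will track my anatomical comparison, and will do so in all six mice.

Incomplete osmium penetration is plausible in a 4 mm block, but it would leave the fissures paler, the opposite of my result. Beam hardening also brightens the periphery, and I am correcting for it. Sampling well clear of boundaries deals with partial volume, and scanning in buffer avoids solvent extraction and dehydration shrinkage. Cacodylate contains arsenic and attenuates a little, but should have equilibrated over three days.

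That leaves the ferrocyanide, which I can't assume simply holds the stain in place. It reduces osmium species and can form soluble complexes with them, and I am applying it for 48 hours in an agitated bath that starts with no osmium. Any mobilized metal would escape first from exposed tissue, leaving the crowns paler than the fissures. The pia won't seal it in, and staying clear of the boundary won't help, since small solutes diffuse well beyond the thickness of the molecular layer in that time. Any local swelling would dilute the stain further. I don't know whether these effects reach 20%, but they have the right direction and geometry, and the phantom cannot distinguish lost osmium from absent lipid.

I can separate the two by scanning the same blocks after osmication and again after ferrocyanide, including some cut so that deep fissure cortex lies at an exposed face. A deficit that develops during ferrocyanide, or appears in the newly exposed fissure cortex, would indicate processing. One that is present beforehand and follows anatomy regardless of exposure would support a tissue difference.

Until I have that comparison, I can't conclude that the crowns contain less membrane lipid, because there is a substantial risk that I am mapping osmium washout.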